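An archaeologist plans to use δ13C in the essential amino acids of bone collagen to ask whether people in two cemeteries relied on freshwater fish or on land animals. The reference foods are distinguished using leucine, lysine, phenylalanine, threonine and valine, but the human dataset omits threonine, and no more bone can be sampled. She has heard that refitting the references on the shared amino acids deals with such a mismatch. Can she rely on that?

Refitting shows whether the smaller panel is adequate, but it cannot restore a distinction that has been lost. Without the check, she would get a label for every skeleton even if fish and land animals had become hard to tell apart. One omission can be enough. In one algal library, diatoms and prasinophytes overlap once isoleucine is removed, although the loss of lysine leaves all groups separate. Her foods might or might not tolerate losing threonine.

She should fit the references with five amino acids and then with four, each time subtracting every sample's mean across the panel in use. She should then compare cross-validated errors between freshwater fish and land animals, rather than accuracy across all foods.

If that pair stays distinct, she can centre the human values over the same four and assign sources. If it overlaps, a workable alternative is to compare the four centred amino acids individually between cemeteries. This can reveal differences, though it names no food. With no bone left to measure, she should in that case report the comparison and leave the diets unassigned.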